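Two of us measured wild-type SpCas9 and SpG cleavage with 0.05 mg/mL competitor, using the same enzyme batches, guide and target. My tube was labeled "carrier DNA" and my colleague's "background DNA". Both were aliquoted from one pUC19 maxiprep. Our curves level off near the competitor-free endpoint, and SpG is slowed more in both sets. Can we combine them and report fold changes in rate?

Fitting each curve and dividing the competitor-free rate constant by the one with competitor is the natural first move, and it is right here. Matching by mass becomes unsafe when the materials differ, since sheared genomic DNA can depress the plateau or silence a relaxed variant at a dose where plasmid permits cutting. Your tubes hold the same plasmid preparation, and your endpoints are preserved. Treat the runs as replicates, calculate the ratio within each, and report the mean and spread for each enzyme at 0.05 mg/mL pUC19.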